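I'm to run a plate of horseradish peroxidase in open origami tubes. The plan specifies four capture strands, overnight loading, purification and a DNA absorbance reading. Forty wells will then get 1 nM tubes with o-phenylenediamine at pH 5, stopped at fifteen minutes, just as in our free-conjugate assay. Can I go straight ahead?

I notice that the catalyst has moved into a shell while its dose and timing have stayed put. Counting shells tells me neither how many are filled nor how well anything works inside. My 1 nM includes empty tubes, so I could spend the whole batch on wells barely above blank.

These tubes can run about five times slower than equimolar conjugate, with a bigger gap for tetramethylbenzidine. Should I just use 5 nM? No, because results aren't consistent across labs. Well-loaded closed cages can reach 9–10 times the free turnover with ABTS at pH 7.5, and nobody has isolated why.

I need my own ratio first. I'll test 0.1, 0.3, 1, 5, 10, 20 and 40 nM in our substrate and buffer, against 1 nM conjugate with non-capturing tubes added. Mock-loaded captureless tubes will check for carry-over. I'll calculate relative activity per mole from blank-corrected initial slopes on separate loadings, divide 1 nM by it, and confirm the fifteen-minute colour before filling the plate.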